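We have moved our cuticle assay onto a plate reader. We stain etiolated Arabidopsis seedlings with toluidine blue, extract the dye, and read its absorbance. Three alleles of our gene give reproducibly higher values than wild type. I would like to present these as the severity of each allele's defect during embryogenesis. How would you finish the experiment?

Add embryos, because even precise seedling readings can reflect leaks that opened after germination. Collect each genotype when embryos are full-sized yet still immature. Much younger ones stain regardless of genotype, as sealing only begins near mid torpedo. Transfer many cleanly dissected embryos into baskets, stain for one minute (0.05% w/v toluidine blue, 0.4% v/v Tween 20), and pass them through five tap-water washes. Score frequency and extent from photographs, since absorbance would need separate validation for embryos. Call an allele's defect embryonic only if its embryos stain beyond a mostly unstained wild type.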